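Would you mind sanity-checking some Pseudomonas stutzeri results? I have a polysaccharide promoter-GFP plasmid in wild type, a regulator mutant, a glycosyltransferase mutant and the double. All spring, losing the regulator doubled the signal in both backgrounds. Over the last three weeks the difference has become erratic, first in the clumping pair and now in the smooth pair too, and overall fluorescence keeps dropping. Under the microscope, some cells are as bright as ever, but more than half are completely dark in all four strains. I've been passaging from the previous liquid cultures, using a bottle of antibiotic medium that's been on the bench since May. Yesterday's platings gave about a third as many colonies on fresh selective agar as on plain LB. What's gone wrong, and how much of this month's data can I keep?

Your cultures are almost certainly losing the plasmid. The antibiotic has probably decayed on the bench, and serial passage has let plasmid-free cells take over. Only about a third of the cells are still resistant, which fits the microscopy, and variation in that fraction can easily scramble a twofold effect.

I wouldn't use the last three weeks' bulk fluorescence quantitatively, even the runs that look right, or try to rescale it using yesterday's counts. The spring results should stand if they came from fresh cultures under good selection. Plot wild-type GFP/OD by date to see when the decline began, and repeat anything important from the passaged lines, since loss starts before it's obvious.

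To get going again:

1. Discard the bottle and cultures, and streak all four strains from freezer stocks made before the passaging onto fresh selective agar. Retransform the parents if you have no such stocks.
2. Start each replicate from its own colony, with one overnight culture and one subculture. Add antibiotic from a frozen stock on the day.
3. Patch about 50 colonies from yesterday's LB plates onto selective agar and check their fluorescence. Dark, sensitive colonies confirm loss. Dark, resistant ones suggest a damaged reporter or a host mutation, so sequence their plasmid.
4. At the next harvest, repeat the microscopy and paired platings. You want roughly 90% or more of the cells retaining the plasmid, and the twofold difference back.

Base conclusions about normal biofilms on the clumping pair, since a glycosyltransferase deletion may change a regulator's effect. Your pairs agreed all spring, so the smooth one is a fair stand-in under those conditions. Homogenize the clumping cultures before sampling, because clumps distort both OD and colony counts. A clump with just one resistant cell still grows on selection, so plating can overestimate retention in that pair.

If loss continues with fresh antibiotic, move the fusion into the chromosome with mini-Tn7. It will be dimmer, but stable without selection.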